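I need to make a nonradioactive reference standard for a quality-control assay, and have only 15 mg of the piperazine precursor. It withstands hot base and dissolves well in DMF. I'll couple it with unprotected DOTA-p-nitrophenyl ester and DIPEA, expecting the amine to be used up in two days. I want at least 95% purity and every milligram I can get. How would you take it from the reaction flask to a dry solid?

The decision that matters is when to separate, because all you will know after two days is that the precursor has gone. A column divides molecules by their present form, regardless of what they could still become. When some apparent impurities are one easy step from the target, purifying first gives a clean sample but needlessly little of it.

Your flask may contain just such impurities: the desired conjugate with one to three p-nitrophenyl groups on the chelator. They are presumably esters, though how they arise is unknown. Cutting them away would waste whatever share of your scarce precursor they hold.

Start with LC-MS, looking for amine + 386.18 and for later peaks heavier by 121.02, 242.04 and 363.06. If those are absent, go directly to purification. If present, stir the mixture at 70 °C for 3 hours to turn them into product. Do it before evaporating or acidifying, because losing the base should slow the cleavage. Check a cooled sample for disappearance of the adducts.

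Then remove the solvent and run C18 HPLC in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm. Freeze-dry the fractions that are at least 95% pure and free of metal complexes and residual adducts.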